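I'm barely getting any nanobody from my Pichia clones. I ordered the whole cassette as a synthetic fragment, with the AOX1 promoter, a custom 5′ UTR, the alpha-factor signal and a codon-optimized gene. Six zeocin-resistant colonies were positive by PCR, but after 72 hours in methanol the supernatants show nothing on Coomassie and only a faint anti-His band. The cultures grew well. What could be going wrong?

I'd suspect the custom 5′ UTR first. The promoter and signal are well proven for nanobodies, and six equally poor clones suggest something they share. Check the sequence from the transcription start onward for an upstream AUG or a stable hairpin, either of which can sharply cut translation. The fix is to restore the native AOX1 leader, as used in pPICZα. While you're there, confirm that the promoter is complete, the Kex2 site is intact and there's a terminator.

Next comes poor secretion. Blot the cell pellet beside the supernatant at 24, 48 and 72 hours, with a known His-tagged protein as a control. A strong intracellular band, especially a larger precursor, means the protein is made but stuck. Try inducing at 20 to 25 °C, then switching to the Ost1 signal with the alpha-factor pro region.

Weak induction is also possible, since cells can grow well on leftover glycerol while AOX1 stays repressed. Wash them into BMMY at an OD600 of about 1, use baffled flasks no more than a fifth full, and add 0.5 to 1% methanol daily.

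Finally, proteases may be degrading the product or clipping its tag. Smaller bands or a signal that fades after 24 hours would suggest this. Buffer at pH 6, add 1% casamino acids and harvest earlier, or move to SMD1168.

Do the pellet blot first. If both fractions are nearly empty, run RT-qPCR for the nanobody and native AOX1 about six hours into induction. Low levels of both mean poor induction, low nanobody mRNA alone implicates the cassette, and plentiful mRNA points to translation or rapid degradation. An upstream AUG can produce either of the last two patterns.

If nothing stands out, move the coding sequence into standard pPICZα, select on 500 to 1,000 µg/mL zeocin to enrich for multicopy clones, and screen a few dozen. TCA-precipitating 1 mL of each supernatant will make modest producers much easier to see.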